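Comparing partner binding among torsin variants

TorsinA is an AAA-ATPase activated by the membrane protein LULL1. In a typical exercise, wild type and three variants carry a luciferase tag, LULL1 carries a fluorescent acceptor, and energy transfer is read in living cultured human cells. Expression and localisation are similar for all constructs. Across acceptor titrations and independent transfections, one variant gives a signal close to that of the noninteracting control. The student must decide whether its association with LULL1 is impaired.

Compare the variant directly with wild type. Subtract the donor-only background, plot energy transfer against the acceptor-to-donor ratio, and estimate uncertainty across transfections. These data support reduced association in cells, with the usual qualification that tag orientation also affects transfer.

When AAA-ATPases are purified, the nucleotide in the buffers can alter a mutant's apparent phenotype, which justifies making preparations with and without ADP. Here the proteins remain inside living cells, surrounded by cellular nucleotides throughout. They have no purification history to control for, so the ordinary comparison stands.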